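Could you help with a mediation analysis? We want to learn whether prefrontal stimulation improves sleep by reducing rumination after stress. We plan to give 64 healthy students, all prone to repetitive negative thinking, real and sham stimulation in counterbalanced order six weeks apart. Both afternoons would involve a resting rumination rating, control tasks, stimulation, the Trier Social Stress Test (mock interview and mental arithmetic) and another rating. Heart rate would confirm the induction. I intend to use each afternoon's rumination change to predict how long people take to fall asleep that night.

Change the design first, because your mediator may not mean the same thing on both afternoons. In healthy young high ruminators following this schedule, reliable increases over the opening rest go from around four in ten people to almost none at the repeat. Heart rate rises anyway. Your model could therefore find little mediation even if stress-induced rumination matters for sleep.

About a third also finish the second test reliably below their opening score. Don't interpret that as relief, since their scores may have fallen before the interview began.

I recommend separate real and sham groups, stressed once. If you need the crossover, pilot both afternoons as follows.

1. Take the opening and closing ratings after identical 7-minute rests. Add a rating after stimulation, just before the stress test.
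2. Compute each student's reliable change index from each of the two baselines: (post − pre) / (SD × √(2 × (1 − r))). Use the baseline standard deviation for SD and the scale's reliability for r, and reuse the denominator on both afternoons.
3. Tally increases above 1.96, decreases below −1.96 and unchanged cases for each afternoon. Compare each tail with the 2.5% expected from measurement error, and graph the raw ratings.
4. Drop the repeat and recalculate power if the second afternoon alone has no average rise and roughly chance-level increases from both baselines.
5. If a rise appears only from the last-minute rating, present both comparisons and explain that this rating did not follow rest. That pattern would not justify saying the induction failed.
6. If both afternoons rise similarly, keep the crossover and model treatment order.

Any crossover budget should allow for as few as 2–5% rising reliably above the opening rest on afternoon two, with a first-afternoon analysis specified in advance. Unless recruitment rules it out, power the mediation for two parallel groups and collect all three ratings.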